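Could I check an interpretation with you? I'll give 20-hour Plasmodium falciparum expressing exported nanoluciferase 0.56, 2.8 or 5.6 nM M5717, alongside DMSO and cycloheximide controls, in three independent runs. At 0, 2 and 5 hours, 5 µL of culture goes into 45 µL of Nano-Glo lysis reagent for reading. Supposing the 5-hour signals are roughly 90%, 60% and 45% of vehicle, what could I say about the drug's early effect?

Picture a parasite entering its trophozoite growth phase, already holding some nanoluciferase and making more. M5717 enters, acts on elongation factor 2 and slows new synthesis, while the existing enzyme remains active. The parasite stays in drug until lysis, so it has no wash or wait in which to recover. Because you lyse whole culture, reporter counts whether or not it was exported.

The enzyme then meets carried-over drug, which could conceivably dim it directly. However, tenfold dilution leaves at most 0.56 nM, so a compound with an unrelated target would need to be a subnanomolar luciferase inhibitor. That is unlikely, and it would show in your zero-hour samples if taken after dosing. Parasite loss is also an unlikely explanation, since this drug kills slowly and the reporter would outlast a dying cell.

You could say that M5717 reduces reporter accumulation within five hours in a concentration-dependent way, consistent with translation inhibition, leaving about 10%, 40% and 55% less than vehicle. Those figures include pre-existing enzyme, so they probably understate the inhibition of new synthesis. Compare each rise from time zero with those for DMSO and cycloheximide: if 5.6 nM tracks cycloheximide, 45% could represent nearly complete shutdown.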